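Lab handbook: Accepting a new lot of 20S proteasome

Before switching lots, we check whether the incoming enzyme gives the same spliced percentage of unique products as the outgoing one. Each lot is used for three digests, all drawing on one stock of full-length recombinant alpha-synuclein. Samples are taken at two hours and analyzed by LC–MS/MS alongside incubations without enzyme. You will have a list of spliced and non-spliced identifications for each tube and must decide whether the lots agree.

Compare the overall percentages directly.

Such a comparison can mislead when substrates differ in length. Products carrying an original substrate end are spliced much more often than internal ones, and they make up more of a short substrate's products, so the two classes then need separate analysis. Chemically synthesized substrates can also contain deletion chains whose fragments imitate splicing.

Here every tube receives the same recombinant protein. Length and ends are identical for both lots, and there has been no chemical synthesis. You do not need to separate product classes or order a second synthesis.

1. Write down the largest acceptable difference before opening the results. Base it on the needs of upcoming experiments, so that the outcome cannot influence the criterion.
2. Check that both lots consumed a similar amount of substrate. A more advanced digest gives products more opportunity to re-enter the enzyme.
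3. Process all files with the same search settings and peptide length limits, because spliced assignments depend heavily on the pipeline.
4. Remove sequences found in the enzyme-free incubations, since these cannot be credited to the proteasome.
5. For each digest, divide unique spliced sequences by all unique sequences and multiply by 100. Count each sequence once, so that repeated spectra add no weight.
6. Calculate the difference between the lot means and its confidence interval. Use digests as replicates, because repeat injections capture only measurement variation.
7. Accept the lot if the whole interval lies within your tolerance. If it straddles a limit, run more digests, since the result is inconclusive. If it lies wholly outside, treat the lots as different.
8. Record the substrate and search settings with the result. The percentage describes the variety of sequences detected in this assay and does not give the amount of spliced material.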